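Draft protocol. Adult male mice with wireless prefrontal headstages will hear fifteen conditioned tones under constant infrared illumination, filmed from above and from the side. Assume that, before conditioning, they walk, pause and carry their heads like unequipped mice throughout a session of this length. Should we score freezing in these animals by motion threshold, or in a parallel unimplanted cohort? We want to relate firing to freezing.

Comments. Changing light often upsets motion thresholds, but yours is constant. A less familiar difficulty is that worn equipment can induce stillness resembling the response. Even adult males can prop a wireless headstage on the floor or wall, probably to offload it, and observers then cannot separate freezing from rest. A pilot showing that would call for lighter hardware or a second cohort.

It depends on altered posture or movement, though, and yours are normal for the whole session. Ordinary scoring applies, and preserves the link between firing and individual bouts.

1. Score the recorded mice themselves.
2. Calibrate the motion threshold against hand-scored clips.
3. Apply it to baseline and tone periods.
4. Align firing to each freezing onset.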